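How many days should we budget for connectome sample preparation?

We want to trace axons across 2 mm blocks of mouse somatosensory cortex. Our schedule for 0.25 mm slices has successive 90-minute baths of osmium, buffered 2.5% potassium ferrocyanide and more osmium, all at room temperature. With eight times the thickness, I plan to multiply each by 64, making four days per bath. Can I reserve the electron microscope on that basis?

Settle the ferrocyanide time before reserving anything. Square-law scaling is a useful guide for the first osmium bath, but don't carry it over automatically. Ferrocyanide progressively draws osmium out, starting at the surface, and very long exposure can break tissue apart. Your original 90 minutes can leave gradients, whereas 17–22 hours at room temperature, with osmium afterward, can stain 2 mm blocks well.

Budget for every step of a protocol validated at that size. Failing that, pilot ferrocyanide times up to about 24 hours on fully processed spares, and schedule whichever gives traceable membranes at both edge and core in electron micrographs.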